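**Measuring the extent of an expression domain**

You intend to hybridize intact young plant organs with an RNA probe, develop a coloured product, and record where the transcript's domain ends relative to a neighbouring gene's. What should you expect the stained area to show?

Colour appears where enough product accumulates to be seen, so expression may continue beyond it. In Callitriche japonica leaf primordia, SPCH stains only basally, yet tyramide fluorescence with clearing and confocal imaging adds apical cells overlapping MUTE. Elsewhere, check for this risk.

Hybridize one size-matched batch with one DIG probe, following the fluorescence protocol. Divide it at detection among standard development, prolonged development and that fluorescence procedure, each with a sense control. Keep standard staining if the edges agree. If fluorescence adds cells, map with it, unless prolonged development recovers them with a blank control.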